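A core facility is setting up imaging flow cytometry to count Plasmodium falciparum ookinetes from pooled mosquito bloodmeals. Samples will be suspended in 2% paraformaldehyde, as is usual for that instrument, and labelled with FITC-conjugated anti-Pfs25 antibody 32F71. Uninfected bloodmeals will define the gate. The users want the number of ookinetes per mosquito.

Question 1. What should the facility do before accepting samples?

Split known positive material and compare unfixed with fixed staining by microscopy within containment. Paraformaldehyde apparently stops 32F71 recognising ookinetes, whichever instrument reads them.

Question 2. Why is the uninfected control insufficient?

It reveals only background. Ookinetes that bind no antibody fall outside the positive gate, so rich samples can read as empty.

Question 3. What if fixation removes the signal?

Validate another antibody for cytometry. Meanwhile, air-dry homogenate on coated slides, fix in ice-cold acetone for two minutes, stain with 32F71 and count under the microscope.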